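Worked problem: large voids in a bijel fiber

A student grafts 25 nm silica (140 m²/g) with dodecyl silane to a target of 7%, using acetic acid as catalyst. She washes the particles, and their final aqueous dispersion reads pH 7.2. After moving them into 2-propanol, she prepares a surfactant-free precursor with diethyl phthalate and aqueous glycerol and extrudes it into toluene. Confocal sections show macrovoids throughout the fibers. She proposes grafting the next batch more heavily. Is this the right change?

Before blaming coverage, consider the state in which the particles left water. Silica grafted with acetic acid can remain near pH 3 after three washes. It then carries little charge into the alcohol and can give domains about ten times coarser than it would at pH 7–8. Such a batch needs its aqueous pH raised before its grafting can be judged.

This dispersion read pH 7.2, so it was already in the working range. The student is right to turn to coverage, since 7% is low for dodecyl chains and is expected to give macrovoids.

The moles of silane required equal target fraction × silica mass × specific area × silanol density / Avogadro's number. With 4 silanols/nm², targets of 13%, 15% and 17% require 0.12, 0.14 and 0.16 mmol per gram. She should graft these at 70 °C, keep her workup and precursor unchanged, and measure pores from the center of each fiber to its edge. Near pH 7, the 17% batch is the likeliest to give a sub-micrometer network. Going as high as 20% risks coarsening it.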